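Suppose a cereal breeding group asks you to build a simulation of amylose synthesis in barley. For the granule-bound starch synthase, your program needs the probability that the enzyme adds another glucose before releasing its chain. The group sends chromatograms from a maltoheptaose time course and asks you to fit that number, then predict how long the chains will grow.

One fitted probability would distort every prediction downstream. This enzyme seems distributive on short chains and modestly processive from about eight glucoses, where activity increases around threefold. Starting at seven, your fit would mistake faster reuse for retention. So request maltotriose and maltodecaose time courses, plus subsaturating rates k for each length n. Compute distributive concentrations from dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), and compare both datasets at equal glucose added. Allow continuation only at lengths where that model falls short. Remember that profiles give indirect evidence, and recheck with amylopectin before predicting anything about grain.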